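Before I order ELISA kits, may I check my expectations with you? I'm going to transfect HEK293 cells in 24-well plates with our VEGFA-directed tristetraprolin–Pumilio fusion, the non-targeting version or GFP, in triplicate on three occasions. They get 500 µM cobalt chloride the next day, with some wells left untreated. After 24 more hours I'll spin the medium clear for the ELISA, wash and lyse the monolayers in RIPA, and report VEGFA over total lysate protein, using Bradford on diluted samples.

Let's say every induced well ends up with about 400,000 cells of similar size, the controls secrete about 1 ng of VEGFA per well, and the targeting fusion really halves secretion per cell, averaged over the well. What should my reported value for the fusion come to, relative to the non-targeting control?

I'll start with the denominator, since VEGFA is itself a protein and might shift the total I'm dividing by. At roughly 100 to 300 pg of protein per cell, 400,000 cells give about 40 to 120 µg. Even if the entire nanogram of VEGFA ended up in the lysate, it would be around one or two parts in 100,000, and most of it leaves with the medium anyway. It would have to be thousands of times more abundant to matter.

Next I wonder what the reagents do to the protein reading. RIPA detergents interfere with Bradford dye, and leftover serum would count as cell protein. Washing removes the serum, along with most of the cobalt, and dilution reduces the detergent. With equal cell mass and the same dilution, any remaining background is nearly identical in both groups, so it would shift the absolute values while leaving their ratio alone. I'd put the same diluted RIPA in the standards and blank.

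Then there is the cobalt, which at 500 µM stresses cells as well as stabilizing HIF, while HEK293 cells lift easily during washing. If the fusion wells lost more cells after secreting their VEGFA, the repression would look weaker. Losing an extra fifth would turn 0.50 into about 0.63. But both groups get the same cobalt and a similar effector, and you've specified that they end up with equal numbers of similarly sized cells, so I see no reason for a selective loss with gentle washing. Incomplete transfection doesn't dilute the effect further, because your halving is already averaged over the well.

I expect the fusion to come to about 0.5 of the non-targeting control. Taking a rough 80 µg of protein per well, that is about 6 versus 12.5 pg of VEGFA per µg. Your normalization is sound, and I'd order the kits.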